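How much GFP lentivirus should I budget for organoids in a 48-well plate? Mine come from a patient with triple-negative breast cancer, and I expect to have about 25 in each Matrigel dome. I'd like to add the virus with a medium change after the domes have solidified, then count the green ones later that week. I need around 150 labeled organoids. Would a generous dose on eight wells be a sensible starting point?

Eight wells will do, but only with a different gel. Solidified Matrigel hinders delivery, and you would see hardly any green organoids. Use half Matrigel and half 0.5 wt% alginate microgels, and roughly nine out of ten will label.

To make them, add pure acetic acid (1:500, dropwise) to 0.5 wt% alginate containing 0.1 wt% calcium carbonate. After stirring overnight at 1,000 rpm, blend for 60 seconds, filter through 100 µm mesh and spin at 20,000g for 20 minutes. Give the particles a night in medium with 2 mM NaOH and a second night in medium buffered with HEPES and bicarbonate, then spin again.

Fold the packed particles into Matrigel 1:1 at 4 °C, without going heavier on alginate. Seed your domes and let them firm up for 5–10 minutes at 37 °C.

For numbers, 150 ÷ (25 × 0.8) rounds up to eight wells. The amount of virus depends on your stock, so run an overnight dilution series on a few extra composite domes and give your eight wells the lowest dose that labels 80–90%.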